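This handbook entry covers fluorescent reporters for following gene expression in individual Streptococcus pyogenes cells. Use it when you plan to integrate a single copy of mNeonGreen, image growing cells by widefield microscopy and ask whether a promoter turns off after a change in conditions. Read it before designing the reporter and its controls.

The habitual choice is an ASV ssrA tag, but this leaves at least one strain almost invisible.

1. Tag with LDD instead, because growing cells remain visible.
2. Use untagged mNeonGreen as the stable control, because LDD cultures lose about half their signal within three hours without translation.
3. Image sensitive strains before and three hours after adding 100 µg/mL spectinomycin, because bulk decay does not guarantee single-cell performance.
4. If LDD cells roughly halve and stay above promoterless cells while untagged cells change little, proceed to one confirmatory shutdown.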